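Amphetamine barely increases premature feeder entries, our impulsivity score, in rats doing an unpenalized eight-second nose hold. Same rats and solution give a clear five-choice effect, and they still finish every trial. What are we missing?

You're probably missing incomplete responses. A rat can pull out early, poke back in and finish the trial without visiting the feeder. These false starts cost little and can be several times as common as early feeder entries, so amphetamine could be breaking up the hold while your score stays flat.

Extract nose withdrawals before the signal from the port logs or video, ignoring flickers under about 100 ms (check that cutoff on video). Count every withdrawal and return as a false start, keeping feeder entries separate. Compare both counts per trial, and time to first withdrawal, against each rat's vehicle sessions. Measure activity too, since hyperactivity could also break holds.

If the holds really are intact, the tasks may differ in sensitivity, since holding still and withholding a five-choice poke make different demands. Try 0.25, 0.5 and 1 mg/kg in counterbalanced order, watching for stereotypy. If that is flat too, use variable holds and make withdrawal abort the trial, then rebuild the baseline before dosing.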